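Does treating samples identically make them comparable? When cultured cysts of the parasite Toxoplasma are stained with detergent in every buffer, older cysts often lose a membrane-associated protein from their rim. It seems to migrate inward with age, yet a brief detergent pulse preserves it. Why older cysts are more sensitive is unproven.

Antibody mapping raises a related difficulty. Antibody fragments are bound to an influenza vaccine protein, purified and imaged. Those that prefer an older strain possibly drop off during purification, leaving their sites undetected. In both cases, the record may show only what withstood preparation.

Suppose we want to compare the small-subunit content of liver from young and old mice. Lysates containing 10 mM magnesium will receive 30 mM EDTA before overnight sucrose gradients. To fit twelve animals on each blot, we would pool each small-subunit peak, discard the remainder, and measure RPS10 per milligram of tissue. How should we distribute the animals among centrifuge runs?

The schedule depends on a marker enduring a step designed to pull things apart, and such steps can also break unintended contacts. EDTA takes the place of the detergent, while the gradient, like the antibody purification, carries away whatever lets go. Subunit content would be underestimated, and any difference in retention could pass for ageing.

In human lysate, this dose appears to transfer essentially all RPS10 to the top of the gradient, and separates some RPLP0 from the large subunit. For mouse liver that is a suspicion, so devote the first run to treated and untreated lysate from each age. Keep every fraction, locate the subunits by intact 18S and 28S rRNA, and blot throughout. Release should show as full-length RPS10 in light fractions lacking 18S. Then balance ages within each later run, measuring 18S itself or a protein shown to follow it at both ages.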